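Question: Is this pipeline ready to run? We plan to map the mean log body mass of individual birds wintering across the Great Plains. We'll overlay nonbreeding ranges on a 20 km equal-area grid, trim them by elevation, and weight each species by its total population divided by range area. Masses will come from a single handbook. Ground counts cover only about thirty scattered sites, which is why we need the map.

Best answer: Most people would ask whether a few swans and cranes will swamp the mean, but taking logs already tames that.

I'd look harder at your use of a rough, range-wide number to correct a local average. Leaving weights out biases a mean only if the true weights are related to the values being averaged. When they aren't, there is little to correct, yet the errors in any estimated weights still enter the result.

Your true weights are local abundances, and among North American winter birds these are almost unrelated to body mass within a site. Population divided by area, meanwhile, makes a species as common at the fringe of its range as at the core, which probably hands many cells to the wrong birds. You risk a noisier map that follows the ground less closely.

So change that step. Equal species weights usually track ground counts as well or better, even when the target is an average over individuals. Give each of a cell's S species weight 1/S, including those without population estimates. At your count sites, check whether log abundance correlates with log mass. Then hold out widely spaced sites and calculate Σnt/Σn, where n is the effort-corrected count and t is log mass. Regress mapped on observed values for both schemes, using identical species sets, and report R² and slope, since for mass they can favour different schemes. Restore the population weights only if they improve that validation.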